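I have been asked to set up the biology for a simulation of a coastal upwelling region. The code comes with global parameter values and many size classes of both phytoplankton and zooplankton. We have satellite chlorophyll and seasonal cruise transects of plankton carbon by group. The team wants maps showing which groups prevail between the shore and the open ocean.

The natural first move is to keep one low-prey refuge for all grazers, tune until chlorophyll fits, and trust upwelling to deliver diatoms. But that refuge probably overprotects small cells, already the best nutrient competitors. I could get convincing chlorophyll with cyanobacteria ruling the coast and diatoms rarest. Moving the common threshold or broadening diets is unlikely to help.

So before tuning, I'll give each grazer its own threshold, T = 0.012·V^0.27 mmol C/m³, from its volume V in µm³. I'll sum its preference-weighted prey as F and take X = max(F − T, 0). Specific ingestion, split among prey, becomes gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C.

I need two otherwise identical runs, one with a coefficient of 0.025, which favors bigger plankton, and one with a common threshold. Cross-shore group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio will decide between them. The scaling still lacks experimental confirmation, and I may lose some grazer types without ever sustaining the biggest diatoms.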